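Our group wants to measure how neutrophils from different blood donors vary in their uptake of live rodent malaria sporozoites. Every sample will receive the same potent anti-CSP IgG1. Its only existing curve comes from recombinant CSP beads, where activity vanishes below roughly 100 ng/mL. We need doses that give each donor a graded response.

Uptake requires clustered Fc regions, and clustering depends on both antibody concentration and antigen display. Change the display, and the required concentration can change too. Native CSP may present antibody better than bead-coupled protein, which would explain why a few ng/mL can suffice on parasites when beads need around a hundred times more, or beyond.

It follows that your bead range probably overshoots the graded region. Put its floor at your ceiling, diluting fivefold from 125 to 0.04 ng/mL. Neither mechanism nor midpoint is established, so pilot one donor against a no-antibody control and recenter.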